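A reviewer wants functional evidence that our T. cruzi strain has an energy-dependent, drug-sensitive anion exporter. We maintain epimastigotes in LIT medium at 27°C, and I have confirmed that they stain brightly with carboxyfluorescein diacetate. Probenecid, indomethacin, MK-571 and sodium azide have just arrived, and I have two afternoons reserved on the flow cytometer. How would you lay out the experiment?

Most people would put the tubes straight back in the culture incubator. However, at 27°C, probenecid, indomethacin and azide may shift fewer than a fifth of the cells despite working transporters. Make 37°C your detection condition, where responses can be several times larger, and mirror it at 27°C to represent the insect host. Your strain may differ, so use the first afternoon as a pilot.

Prepare a million cells per tube in RPMI with vehicle, 7.5 mM probenecid, 600 µM indomethacin or 200 µM MK-571. Substantially lower doses can miss inhibition. Give another tube 40 mM azide for 60 minutes beforehand, and keep it and its control in glucose-free PBS.

Stain with 5 µM dye for 30 minutes at the assigned temperature, saving a chilled sample to compare loading. Centrifuge for 10 minutes at 1,000 × g, then incubate for 30 minutes in prewarmed dye-free medium with the same transport inhibitor. Acquire in cold PBS and verify viability.

Report the control-subtracted percentage beyond each matched control's 95th percentile. Positive results support ABCC-like activity without identifying the protein.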